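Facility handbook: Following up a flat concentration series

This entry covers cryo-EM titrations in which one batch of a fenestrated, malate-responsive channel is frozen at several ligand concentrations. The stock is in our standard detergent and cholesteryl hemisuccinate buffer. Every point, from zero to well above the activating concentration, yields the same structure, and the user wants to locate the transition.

1. Stop raising malate. Cholesteryl hemisuccinate accumulates in micelles, and its succinate can occupy malate sites throughout the series, apparently keeping pores plugged with lipid.

2. Solubilize and purify fresh protein without this additive, because every existing point shares it.

3. Repeat the zero and highest concentrations first. This checks an explanation that is still thinly supported.

4. Classify both equally on pore and fenestration density, without symmetry, because averaging can hide an unplugged minority.

5. Turn to bilayers and voltage if removal changes nothing, since the additive is then an unlikely explanation.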